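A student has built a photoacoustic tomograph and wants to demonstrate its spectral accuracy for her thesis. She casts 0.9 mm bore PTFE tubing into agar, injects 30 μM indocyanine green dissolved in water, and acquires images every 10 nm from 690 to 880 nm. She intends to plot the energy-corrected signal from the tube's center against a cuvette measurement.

**1. What should she look for when she inspects the cross-section, as she must before plotting?**

She should look for a dye ring beside filled discs of copper and nickel sulfate, scanned together in identical tubes at similar peak absorbance. That pattern means dye has adsorbed to the PTFE. If the salts also look hollow, detector bandwidth or reconstruction is suspect.

**2. Why could her intended plot make a good scanner look faulty?**

Wall-bound dye appears to aggregate, so its peak lies some 20 nm to the red and its shorter band rivals the main one. Energy correction cannot undo this, and central pixels may still contain blurred wall signal. Evidence for the shift's size is narrow, so she must measure it in her own setup.

**3. How can she tell the tube's contribution from the tomograph's?**

She averages each complete tube and subtracts a water blank to get S. Using copper's cuvette absorbance A_Cu, she computes S(λ) × A_Cu(λ) / S_Cu(λ). Copper then agrees automatically, making nickel the real test. If nickel reproduces its cuvette spectrum and the dye does not, the discrepancy points to the dye and its container.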